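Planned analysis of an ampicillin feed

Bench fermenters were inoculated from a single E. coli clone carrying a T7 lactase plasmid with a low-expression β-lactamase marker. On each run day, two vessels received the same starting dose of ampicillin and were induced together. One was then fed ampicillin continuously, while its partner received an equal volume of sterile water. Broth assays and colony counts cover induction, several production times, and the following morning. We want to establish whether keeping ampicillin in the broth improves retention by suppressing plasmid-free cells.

The analysis will be a direct paired comparison of the two feeds. Attributing retention to selection becomes doubtful when a drug is preserved by lowering marker expression, since the cells are also spared some of the cost of making the enzyme. That situation calls for comparing the constructs without antibiotic. All our vessels contain the same clone, however, and the extra ampicillin comes from a pump. Any saving from the weak marker is shared by both arms, so no additional drug-free arm is needed for this question.

1. We will confirm that the selective agar kills the plasmid-free host and recovers carriers fully. A low-expression marker may require plates at 20 µg/mL, as stronger plates can make carriers appear to have lost the plasmid.

2. We will calculate retention for each sample as the dilution-corrected count on selective agar divided by that on plain agar. Values at induction will show whether the paired vessels started alike.

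3. At each later time, we will subtract retention in the water-fed vessel from retention in its ampicillin-fed partner. We will report the mean difference and its confidence interval, treating run days as the replicates.

4. We will plot the entire time course, because a difference during production could disappear by morning. Total viable counts will be shown alongside it to reveal any harm from the feed.

5. We will use the broth assays to establish how long each vessel stayed above the host's minimum inhibitory concentration. This will verify that the feed delivered the intended exposure.

If the feed prolongs inhibition and raises retention, we will attribute the improvement to sustained selection. If it fails to keep the broth inhibitory, we will report that this feed rate did not maintain selection. Conclusions will apply to this clone and schedule, and any claim about lactase yield will require its own measurement.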